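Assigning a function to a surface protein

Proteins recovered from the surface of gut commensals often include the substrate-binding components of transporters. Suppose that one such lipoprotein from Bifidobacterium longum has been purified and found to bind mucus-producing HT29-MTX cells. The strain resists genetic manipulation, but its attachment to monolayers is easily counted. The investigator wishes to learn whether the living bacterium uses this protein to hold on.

Adding the whole protein to occupy host receptors seems the natural test. However, a recombinant adhesin may retain a region that returns it to the bacterial surface. It then acts as a glue, and the resulting gain in attachment, potentially an order of magnitude, overwhelms any inhibition.

A valid competitor binds the host alone. Test each partner separately by flow cytometry against antibody-only controls. Where both bind, use a structure prediction to express just the ligand-binding domain, trying an N-terminal deletion first. Repeat both measurements, and accept the construct only when host binding survives and bacterial binding is at background.

Incubate bacteria and monolayers for one hour with the domain, the whole protein or an irrelevant protein in parallel. Begin at 0.1–10 µg/ml and ensure that the domain reaches saturation. If R is bacteria per cell relative to the control, percent inhibition is 100 × (1 − R).

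Inhibition by the domain alongside enhancement by the whole protein supports an adhesive role, whereas enhancement alone does not establish one. How many adhesins behave this way is unknown, so each needs its own binding check.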